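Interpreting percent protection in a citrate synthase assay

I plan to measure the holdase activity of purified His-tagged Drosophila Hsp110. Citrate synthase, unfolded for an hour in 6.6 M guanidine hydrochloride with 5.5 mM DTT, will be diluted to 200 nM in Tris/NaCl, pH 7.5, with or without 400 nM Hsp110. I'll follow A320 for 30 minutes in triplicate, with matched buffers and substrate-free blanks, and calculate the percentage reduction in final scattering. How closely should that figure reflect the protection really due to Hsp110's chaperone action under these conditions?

The obvious reading is that the percentage fall in scattering measures how well Hsp110 holds unfolded citrate synthase out of large aggregates. On dilution from guanidine, the substrate exposes hydrophobic surfaces and aggregates, and a holdase competes by binding those surfaces. Matched buffers equalise residual denaturant and DTT, while substrate-free blanks remove scattering from Hsp110 itself.

That reading would be undone if any protein at the same concentration gave similar protection. However, 400 nM of a roughly 90 kDa protein is only about 0.04 mg/ml. Crowding needs tens to hundreds of mg/ml, at least several hundred times more, and generally favours aggregation anyway. Nonspecific binding is more plausible, since sticky proteins such as albumin can give some protection, especially in large excess. Here there are only two Hsp110 molecules per substrate molecule, and an ordinary folded protein at that ratio usually does little. Substantial suppression requires efficient capture of the unfolded chains, which is the holdase activity you want to measure. An equal mass of an inert protein such as IgG would document this, and I would expect its curve to lie close to that of citrate synthase alone.

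The straightforward reading therefore holds. Your figure should closely reflect Hsp110's chaperone action, with any nonspecific contribution likely to be small. Report it as the percentage suppression of aggregation, measured by light scattering at 30 minutes and a 2:1 molar ratio, with the variation among replicates.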